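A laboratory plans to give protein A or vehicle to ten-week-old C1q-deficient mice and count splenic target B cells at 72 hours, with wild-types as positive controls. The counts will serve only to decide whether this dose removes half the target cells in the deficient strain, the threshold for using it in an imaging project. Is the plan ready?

These animals carry a deletion that may change more than its target, since functions often depend on shared parts. In leaves, for instance, mutations meant to deafen the enzyme ThsA to its signal can activate it, possibly by also removing a restraint. Protein A must bind host IgG, and mice raised without C1q may have a less suitable antibody pool. Anyone blaming weak depletion on missing complement would first need to give both strains the same IgG.

That error, however, requires a claim about cause, and this laboratory makes none. Whatever antibodies the strain has, it will also have during imaging. Run the plan as written, and judge depletion against the strain's own vehicle group.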